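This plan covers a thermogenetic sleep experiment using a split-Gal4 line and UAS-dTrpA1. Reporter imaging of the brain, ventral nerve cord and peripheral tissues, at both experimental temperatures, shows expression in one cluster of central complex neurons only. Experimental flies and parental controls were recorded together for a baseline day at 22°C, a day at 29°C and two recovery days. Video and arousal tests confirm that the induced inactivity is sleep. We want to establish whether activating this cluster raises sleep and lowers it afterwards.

A drop after induced sleep can mislead when a driver also labels cord neurons, because different cells may then cause each phase. This line labels only the brain cluster, so there is no cord expression to subtract, and the standard analysis applies.

For activation and each recovery day, we will calculate effect = (experimental sleep − its baseline) − (control sleep − its baseline), with confidence intervals against each parent. A rise followed by a fall will be attributed to activating this cluster and reported as consistent with homeostasis, though not proof of it.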